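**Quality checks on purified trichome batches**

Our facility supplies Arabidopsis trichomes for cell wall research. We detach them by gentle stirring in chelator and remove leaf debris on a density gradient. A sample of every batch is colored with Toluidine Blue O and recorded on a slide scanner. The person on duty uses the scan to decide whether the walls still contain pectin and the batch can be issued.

Leave these trichomes in the dye for at least one hour before scanning. The five minutes that suit vortexed material leave most stirred cells pale, even after gradient purification, and could make you discard a good batch. Slow entry through undamaged walls is the likely cause, but it has not been proved.

1. Wash the sample into phosphate-buffered saline to remove the gradient medium. Take 20 µL with a cut tip so that the branched cells pass freely.
2. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O. The resulting 0.01% is a customary starting strength and may need adjustment.
3. Incubate in the dark for the full hour or longer. This step matters most, because an early scan makes slow staining look like extraction by the chelator.
4. Before routine scoring, examine aliquots at 5, 30, 60 and 120 minutes. Fix a time at which positives have stopped increasing in all the preparations being compared. An hour works, but the true minimum is unknown.
5. Run vortexed trichomes alongside to show that the dye is working. Do not treat their faster coloring as a sign of higher pectin content.
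6. Treat another portion of the batch with Ruthenium Red. It colors stirred and vortexed cells evenly and so provides a second check for pectin.
7. Rinse briefly if the background obscures the cells, mount in water or buffer, and scan in bright field. Count pinkish purple walls as positive for acidic polysaccharides. Log faint and clear cells separately so that incomplete staining stays visible in the record.
8. If the sample is pale but its Ruthenium Red partner is red, adjust the staining conditions, since pectin is present. If both are weak despite a long incubation, hold the batch for chemical analysis. A pass does not certify that all the original pectin remains.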